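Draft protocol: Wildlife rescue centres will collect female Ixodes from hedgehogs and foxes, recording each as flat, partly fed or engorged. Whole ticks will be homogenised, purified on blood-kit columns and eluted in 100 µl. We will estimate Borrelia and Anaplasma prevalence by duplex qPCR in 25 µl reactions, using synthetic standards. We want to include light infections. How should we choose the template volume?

Comments: The samples and standards will reach the reaction in different company. Substances that travel with a sample can weaken its detection while clean standards perform normally, so loading more may reveal less. In competitive antibody assays of vaccines, the preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by damaging a reagent. There, low signal overstates potency. Here, anything inhibitory that survives the column would understate prevalence.

Extracts of ticks removed from hosts can do this even when the ticks are flat. Typically one or both targets vanish in some extracts, while the rest give ordinary Cq values. Findings vary between laboratories, so establish the volume locally.

1. Start with duplicate wells containing 2 µl of undiluted extract.
2. Select 40–50 negative extracts covering both hosts and all feeding stages.
3. Spike 10,000 copies of each target per reaction, and test 2, 5 and 10 µl alongside a spike-only control.
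4. Check Cq, and count outright failures for each target. Accept only a volume without failures, going below 2 µl if necessary.
5. For light infections, add replicate wells at that volume.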